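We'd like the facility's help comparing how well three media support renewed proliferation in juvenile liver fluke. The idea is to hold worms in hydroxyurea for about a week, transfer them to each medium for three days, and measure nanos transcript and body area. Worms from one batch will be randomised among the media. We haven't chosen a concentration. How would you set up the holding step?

Batch variation would ordinarily come up first, but your randomisation handles it.

The weak point is a long pretreatment of the cells that must later respond. Injury acquired then can be read as a specific result. In nerve pathways given a vector for a toxic protein, dying terminals possibly release vector, making damage look like protein spread. Your error would run towards a missing signal: disabled stem cells could make all three media seem unable to support division.

Please don't adopt 25 mM for seven days as a reversible hold. Even in 50% chicken serum, EdU-positive nuclei stay scarce three days after washout while body growth resumes, so nanos should stay low as well. Let us first try lower concentrations, shorter holds and longer washouts in that medium, with age-matched controls and a final 24-hour EdU pulse. Even 10 mM, which slows growth, isn't known to be reversible. Rank your media by nanos rebound only after a treatment from which labelling is shown to recover.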